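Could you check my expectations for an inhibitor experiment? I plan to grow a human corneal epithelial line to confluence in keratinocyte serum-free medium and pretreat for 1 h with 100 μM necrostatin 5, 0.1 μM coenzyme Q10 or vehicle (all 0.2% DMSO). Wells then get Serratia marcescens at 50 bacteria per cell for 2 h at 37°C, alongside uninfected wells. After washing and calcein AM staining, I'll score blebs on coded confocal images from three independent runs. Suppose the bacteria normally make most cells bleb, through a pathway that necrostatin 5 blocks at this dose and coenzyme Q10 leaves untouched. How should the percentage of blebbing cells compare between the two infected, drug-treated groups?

The solvent is worth considering first, since DMSO can scavenge radicals and alter membranes. At 0.2%, or roughly 28 mM, some scavenging is possible, but this is well below the concentrations that usually disrupt membranes over three hours. Both drug groups also receive the same amount for the same time. A shared effect could still spoil the comparison if it abolished blebbing or made nearly every cell bleb regardless of infection, but neither is likely at this dose. Your infected and uninfected vehicle wells would reveal either one.

What might not cancel is cell loss during washing and staining. Unprotected cells are more likely to detach or leak calcein, so scoring only bright, attached cells could undercount damage in the coenzyme Q10 wells more than in the necrostatin 5 wells. That would narrow the gap. To erase it, though, nearly all the affected cells would have to disappear from the count, leaving an obviously depleted or dark monolayer. Recording cells per field and viewing transmitted light alongside calcein will show whether that has happened. A modest underestimate is much more plausible than a lost or reversed difference.

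Given the pathway you have supposed, the percentage of blebbing cells should be much lower with necrostatin 5 than with coenzyme Q10. Most cells in the infected coenzyme Q10 wells should bleb, about as in the infected vehicle wells, while the necrostatin 5 group should fall towards the uninfected background, coming close to it if the block is complete.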